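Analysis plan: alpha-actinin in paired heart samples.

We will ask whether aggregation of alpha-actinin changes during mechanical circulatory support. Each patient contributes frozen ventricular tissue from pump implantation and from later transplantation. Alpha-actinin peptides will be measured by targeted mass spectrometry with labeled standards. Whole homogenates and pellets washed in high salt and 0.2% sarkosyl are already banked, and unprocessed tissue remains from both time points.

**Primary material.** Aggregation will be judged from new, stringently washed pellets. The banked pellets probably contain actin with normally bound alpha-actinin, which yields the same peptides as aggregated protein. A fall in binding could therefore look like clearance even if aggregates increased. Pairing does not correct this.

**Preparation.** Tissue will pass through cold 0.5% Triton, 1.6 M sucrose, 1 M NaCl with DNase, and 0.5% sarkosyl. Final pellets will be dissolved and cleared of detergent before digestion.

**Acceptance.** In pilot tissue, actin peptides must fall to blank levels while a known aggregate remains measurable. We will strengthen the washes if actin persists and ease them if the aggregate disappears.

**Comparison.** We will analyze within-patient changes per unit of starting tissue, using blinded detection calls if signals are too low to quantify. Homogenates and banked pellets will also be measured. Opposite changes in the two pellets with stable totals would fit a shift between functional and aggregated protein without proving it.

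**Limits.** The rationale is extrapolated from one protein in brain, and harsh washing loses some real aggregates.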